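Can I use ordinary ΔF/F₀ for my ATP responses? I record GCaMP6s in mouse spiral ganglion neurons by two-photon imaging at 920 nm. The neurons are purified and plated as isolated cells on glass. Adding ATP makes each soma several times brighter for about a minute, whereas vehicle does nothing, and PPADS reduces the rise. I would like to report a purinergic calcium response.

Outline each soma, subtract nearby background, and calculate (F − F₀)/F₀ using the 30 seconds before ATP as baseline. Then compare peaks with and without PPADS, using repeated drug-free applications to account for desensitisation.

In damaged cochlear epithelium, two-photon imaging can show minute-long, PPADS-sensitive brightening without any indicator, apparently because shrinking supporting cells change the tissue's optics. Such experiments need indicator-negative controls. Your neurons sit alone on glass, with no epithelium in the light path, so that concern does not apply. You can report a purinergic calcium response.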